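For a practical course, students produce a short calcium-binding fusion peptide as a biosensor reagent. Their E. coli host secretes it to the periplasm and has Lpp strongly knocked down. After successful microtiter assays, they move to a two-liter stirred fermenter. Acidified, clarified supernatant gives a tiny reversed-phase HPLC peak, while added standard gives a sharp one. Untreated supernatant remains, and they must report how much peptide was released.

**1. Do these observations establish that little was released?**

No. Strongly depleted cells shed outer membrane vesicles, which probably shelter peptide from acid extraction, so HPLC can miss nearly everything. The added standard was never inside a vesicle, and an assay can work in plates yet fail in a fermenter. This explanation rests on one peptide and host, so the students need a direct check.

**2. What should they measure?**

They should heat unfiltered, unacidified supernatant in SDS sample buffer to dissolve membranes, then run several dilutions by Tricine SDS-PAGE. The gel needs a purified peptide series and a preinduction lane to expose comigrating host proteins. After Coomassie staining, they quantify the intact band within the standards' linear range. Micrograms divided by microliters of original supernatant loaded gives g/L.

**3. Which number belongs in the report?**

If a clear band accompanies the tiny peak, they report the gel estimate, confirming doubtful identity by immunoblot. HPLC becomes acceptable only when both methods agree within replicate error on samples from the beginning, middle and end of fermentation.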